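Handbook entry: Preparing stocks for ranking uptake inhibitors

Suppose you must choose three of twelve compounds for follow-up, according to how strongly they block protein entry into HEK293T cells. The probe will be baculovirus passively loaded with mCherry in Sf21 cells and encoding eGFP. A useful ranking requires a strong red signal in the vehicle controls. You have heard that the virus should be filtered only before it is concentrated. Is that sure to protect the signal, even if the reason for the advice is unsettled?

Yes, omitting the final filter reliably avoids the loss caused by that step. In this system, filtering the concentrate severely reduces mCherry delivery while the eGFP titre barely falls. Your vehicle controls would be dim, leaving little room to distinguish strong inhibitors from weak ones, although the stock would pass titration.

The filter might shear envelopes and release cargo, or it might retain cargo-rich material that contributes little to titre. Leaving it out works in either case.

1. Spin the culture at 4,000 × g for 10 minutes. This removes cells that would clog the membrane.
2. Filter the dilute supernatant through 0.45 µm PVDF. Stocks filtered at this stage deliver both protein and DNA well, although whether the step costs some cargo is unknown.
3. Use sterile vessels and aseptic technique from here onwards, because there will be no final barrier against contamination.
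4. Centrifuge at 80,000 × g for 90 minutes to collect the virus.
5. Take up the pellet from 35–38 mL in 1 mL of ice-cold sterile PBS, pH 7.4, and do not filter it again. This is the step that matters most, because unfiltered concentrate delivers much more protein. If compound solutions need filtering, do that before adding virus.
6. Give compound and vehicle wells equal, non-saturating volumes of one pooled stock. Equal titres of differently handled stocks do not establish equal protein doses.
7. Read mCherry by flow cytometry at one fixed time between 4 and 8 hours, and read eGFP in parallel wells at 24 hours. Each signal peaks at that time, and both are needed to judge any handling step.

Run all twelve compounds against the same unfiltered concentrate, and choose the three from their reduction in background-subtracted mCherry relative to vehicle.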